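Lysozyme is used to digest bacterial walls when large envelope complexes are purified. Given only to intact cells, it can leave the product swamped with wall-binding proteins, probably attached to wall that it couldn't reach. Digesting after detergent lysis can give a cleaner preparation.

Reagents that modify a transporter's cytoplasmic face meet an obstacle too. So little crosses the cell membrane that the transporter seems partly resistant, until detergent lets enough in. Both treatments appear to be limited by their route to the target.

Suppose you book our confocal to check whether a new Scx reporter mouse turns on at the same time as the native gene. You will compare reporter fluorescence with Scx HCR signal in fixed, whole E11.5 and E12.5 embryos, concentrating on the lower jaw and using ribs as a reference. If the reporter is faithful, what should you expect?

Only one of your two readouts has to be delivered from outside. Any loss on the way in will make that readout seem weaker or later. The reporter is made within the cells, whereas the probes, like the lysozyme and the modifying reagent, must get there. Dense mesenchyme may hinder them, though this is unproven. Expect little or no jaw Scx signal at E11.5, so a faithful reporter that is already visible could be rejected as premature.

We advise dating native Scx on fresh-frozen sections, because whole mounts can miss early expression and suggest a false order of appearance. Positive ribs and concentrated probe offer no assurance about the jaw. Freeze stage-matched heads unfixed, cut serially at 12–20 µm, and fix on the slide for about 15 minutes. Include no-probe controls and younger stages, and judge the reporter against that onset.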